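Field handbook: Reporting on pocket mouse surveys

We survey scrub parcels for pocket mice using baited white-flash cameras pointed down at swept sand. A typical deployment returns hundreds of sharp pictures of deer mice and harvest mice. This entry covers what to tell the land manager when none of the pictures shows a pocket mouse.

1. Set the other rodents aside, because cameras can photograph them readily while missing a resident target.
2. Measure p, independent pocket mouse detections per working night, with our setup on occupied ground. Alternate with box traps, because labs report mixed results and we must check locally.
3. Report P = 1 − (1 − p)^n for your n camera-nights. This approximates your chance of detecting residents.
4. If P is low, write "inconclusive" and recommend the better detector, since an occupied parcel could easily have produced the same pictures.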